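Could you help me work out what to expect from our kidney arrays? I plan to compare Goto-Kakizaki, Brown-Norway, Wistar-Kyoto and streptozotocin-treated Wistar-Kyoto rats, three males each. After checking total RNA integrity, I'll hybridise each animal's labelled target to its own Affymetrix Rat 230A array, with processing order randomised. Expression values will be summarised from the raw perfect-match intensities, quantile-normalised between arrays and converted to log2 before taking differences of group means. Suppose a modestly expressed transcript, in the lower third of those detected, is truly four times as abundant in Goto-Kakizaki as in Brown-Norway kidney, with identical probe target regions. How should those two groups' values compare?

Let's write down what a perfect-match probe reports: specific signal plus background from the optics and nonspecific binding. Taking a difference of logs recovers an abundance ratio only if intensity is proportional to abundance. That works for bright, unsaturated targets, where background is negligible, and standard processing such as RMA includes a background correction to extend it to dimmer ones. Here we have a dim target and raw intensities, so we have neither protection.

Now we can size the effect. If we call the background B and the Brown-Norway signal S, the measured ratio is (4S + B)/(S + B). To read even 3.5-fold, we need S to be five times B. For a transcript in the lower third of those detected, S is more plausibly comparable to B or below it. With an illustrative background of 100 and a signal of 50, we get 300/150, or twofold. A signal of 25 gives 1.6-fold, and a signal of 100 gives 2.5-fold.

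Do the later steps rescue us? Quantile normalisation makes the arrays' distributions match, but leaves their shared floor in place. Summarising probes and averaging animals reduce noise without removing this bias. We might also worry about strain polymorphisms weakening hybridisation, but the identical target regions rule that out.

So we should expect Goto-Kakizaki to read higher, but by roughly 1.5- to 2.5-fold, a log2 difference of about 0.6 to 1.3 instead of the true 2. The exact figure depends on the probes, and this transcript could easily miss a twofold cutoff. We should reprocess the CEL files with background correction, using GC-RMA for example, accepting more noise at low intensity and some remaining bias. If the size of the change matters, we should measure it by qPCR.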